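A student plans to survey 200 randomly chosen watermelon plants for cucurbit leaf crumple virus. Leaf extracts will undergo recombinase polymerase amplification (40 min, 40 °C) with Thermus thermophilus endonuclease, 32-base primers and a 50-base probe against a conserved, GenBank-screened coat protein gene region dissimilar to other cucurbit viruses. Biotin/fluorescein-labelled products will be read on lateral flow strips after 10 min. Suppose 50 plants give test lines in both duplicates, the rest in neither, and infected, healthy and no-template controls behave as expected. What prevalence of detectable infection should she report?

Let's ask what field plants contain that our controls might lack. Other viruses are the obvious candidates, and a healthy control cannot account for those. Could they amplify at 40 °C? Recombinase amplification tolerates some mismatches, but pairing still depends on extensive homology. For a test line, we need the long probe to pair, be cleaved and form a product with the labelled primer. Another virus would need closely matching, correctly arranged sites, which is unlikely in a region screened for dissimilarity.

We might also wonder whether a thermophile's endonuclease works well enough at this temperature, especially in leaf extract. The infected control shows that it does. Inhibition would not necessarily cancel between a strong control and a weakly infected leaf, so we could miss some very low titres. However, we are estimating detectable infection, and if many plants were near the detection limit we would expect some disagreeing duplicates. We have none among 200.

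So we report 50 out of 200, or 25% prevalence of detectable cucurbit leaf crumple virus infection, with a 95% confidence interval of roughly 19 to 31% for the population sampled.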